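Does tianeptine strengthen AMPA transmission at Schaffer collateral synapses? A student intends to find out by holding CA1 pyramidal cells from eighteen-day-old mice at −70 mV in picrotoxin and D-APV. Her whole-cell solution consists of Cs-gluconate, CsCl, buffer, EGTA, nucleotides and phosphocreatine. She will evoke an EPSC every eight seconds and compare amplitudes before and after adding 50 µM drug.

Her pipette lacks polyamines, so it will drain the cell's own. Write the current as I = U(1 − b), where U is unblocked current and b is the fraction polyamines block. Complete relief multiplies I by 1/(1 − b). Washout drives b toward zero, enlarging the baseline and shrinking that multiplier to one.

Tianeptine and δ agonists apparently act through such relief, independently of disinhibition. She should therefore include 100 µM spermine, even at −70 mV. Because laboratories disagree, she should interleave spermine-free controls. Direct µ enhancement is disputed and needs testing with and without GABA-A blockade.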